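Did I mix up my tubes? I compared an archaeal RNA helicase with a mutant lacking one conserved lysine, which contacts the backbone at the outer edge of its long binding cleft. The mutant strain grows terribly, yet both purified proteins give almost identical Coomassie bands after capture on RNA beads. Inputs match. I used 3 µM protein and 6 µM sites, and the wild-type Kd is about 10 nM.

That is the gel I would expect from correctly labeled tubes. Conservation and poor growth do not predict band strength. Count the remaining contacts, then compare your concentrations with Kd. Nearly the whole cleft remains, and you have at least 3 µM free sites. The bound fraction, free sites/(free sites + Kd), would be about 97% before washing even with tenfold weaker affinity. Binding therefore persists, but the affinities could differ. Findings vary among labs, so check by titrating each protein against trace RNA in a gel shift.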